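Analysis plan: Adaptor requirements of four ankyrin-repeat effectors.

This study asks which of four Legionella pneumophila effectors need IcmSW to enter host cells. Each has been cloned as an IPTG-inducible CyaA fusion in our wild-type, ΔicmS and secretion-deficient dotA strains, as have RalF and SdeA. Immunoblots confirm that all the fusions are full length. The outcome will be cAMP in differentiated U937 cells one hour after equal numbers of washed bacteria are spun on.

We will induce in early exponential phase for about 2.5 hours and harvest in late exponential phase, while density is still rising. Hourly DotL immunoblots of equal cell amounts will establish beforehand how long the mutant retains wild-type levels, and induction will be scheduled to finish within that period.

We are departing from the customary post-exponential inoculum because ClpAP degrades DotL, the coupling protein, when ΔicmS cells enter stationary phase. The resulting general export defect could make all four effectors look dependent, even with growth phase and expression matched. Younger cultures are suitable because their Dot/Icm apparatus is already active and IPTG induction supplies the cargo.

For each fusion, we will report relative export as (ΔicmS cAMP − dotA cAMP) / (wild-type cAMP − dotA cAMP). A run will count only if fusion levels are comparable, RalF is near one and SdeA is far lower. Low RalF export despite equal expression will trigger a repeat with an earlier harvest. Effectors that are consistently reduced in valid runs will be called dependent. Because the size of the stationary-phase bias is uncertain, we will estimate it by assaying RalF at both phases.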